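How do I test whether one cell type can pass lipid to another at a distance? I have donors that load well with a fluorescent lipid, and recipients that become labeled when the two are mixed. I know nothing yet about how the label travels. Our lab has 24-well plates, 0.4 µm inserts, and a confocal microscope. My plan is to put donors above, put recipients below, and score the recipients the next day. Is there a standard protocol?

Run those inserts, but pair them with unfiltered conditioned medium from the first experiment. A 0.4 µm pore admits albumin-bound fatty acids and exosomes, which are about 30–150 nm across. Microvesicles can approach 1 µm, and they or released lipid droplets may be excluded. Inserts alone could therefore make transfer through the medium look contact-dependent.

These settings are reasonable starting points.

1. Label and wash the donors, keeping the final wash as a carryover control. Culture them without dye for about 24 hours.
2. Harvest the medium and pellet cells at 300 × g for five minutes. Carry over any floating lipid with the supernatant, and look under the microscope for remaining donors. Skip sterile filtration, faster spins, and freezing, since each can cost you the large carriers.
3. Add about 500 µL to each recipient well. Set up inserts with the same donor-to-recipient ratio. You can include 1 or 3 µm inserts if you check that donors do not crawl through.
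4. Put some of the same medium through a 0.4 µm filter and apply it to other wells. This tests filtration with dose and timing otherwise matched. Also filter albumin-bound probe alone to see whether label simply sticks to the membrane.
5. Image at 6 and 24 hours, or longer if signal is still rising. Use confocal stacks to verify internalization.
6. Calculate the fraction lost as 1 − (filtered signal / unfiltered signal), after subtracting background.

Signal in both formats means that contact is unnecessary and some carriers are small. Signal from unfiltered medium alone also means that contact is unnecessary, and hints at large carriers. If both are blank, compare with direct co-culture before proposing contact dependence.

The evidence for this discrepancy is narrow, and carrier size has only been inferred. Isolate and image your particles before you name a mechanism.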